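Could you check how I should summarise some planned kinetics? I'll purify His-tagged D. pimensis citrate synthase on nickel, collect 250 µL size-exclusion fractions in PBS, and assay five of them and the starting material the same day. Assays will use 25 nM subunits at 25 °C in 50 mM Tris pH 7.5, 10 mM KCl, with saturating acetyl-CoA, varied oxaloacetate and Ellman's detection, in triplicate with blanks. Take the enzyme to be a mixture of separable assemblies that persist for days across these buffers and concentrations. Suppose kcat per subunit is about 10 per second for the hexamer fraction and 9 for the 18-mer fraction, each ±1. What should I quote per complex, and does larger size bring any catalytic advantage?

Because your assays are normalised to subunit concentration, the conversion is just multiplication by the number of subunits in each assembly. At 25 nM subunits, you have about 4.2 nM hexamers or 1.4 nM 18-mers, with the same nominal number of active sites in either assay.

One way similar rates could mislead is if the fractions returned to a common mixture after separation or dilution. That would require substantial exchange within hours, whereas these assemblies persist for days across your buffers and concentrations. Same-day assays should therefore reflect the species you collected.

Overlap between size-exclusion peaks could also shrink a real difference. However, the assemblies are separable and differ threefold in mass, so fractions near the peak centres should be adequate. Even 10% cross-contamination in each would reduce a true difference by only about a fifth, which could not conceal a large advantage. The assay itself is in a comfortable range: 25 nM subunits turning over at 10 per second gives about 0.25 µM product per second, or roughly 0.2 absorbance units per minute at 412 nm with a 1 cm path.

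Quote about 60 ± 6 per second per hexamer and 160 ± 20 per second per 18-mer (162 ± 18 before rounding), alongside the per-subunit values, and state what the ± represents. The 18-mer turns over about 2.7 times as much substrate per complex because it has three times as many subunits. Per subunit, the difference is 1 per second with a combined uncertainty of about 1.4, so larger size brings no detectable advantage in turnover under these conditions, although a small difference either way remains possible. Report the oxaloacetate Km and kcat/Km from the same curves to cover performance at low substrate, and leave the starting material on a per-subunit basis because it is a mixture.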